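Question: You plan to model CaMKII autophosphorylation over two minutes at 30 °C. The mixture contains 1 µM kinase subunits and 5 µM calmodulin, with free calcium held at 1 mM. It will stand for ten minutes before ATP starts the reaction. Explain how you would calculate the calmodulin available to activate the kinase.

Model answer: Activation depends on a sensor with several binding sites, so we must decide whether its loading can be treated as finished. When ligand is scarce or time is brief, partly filled forms can dominate. That is probably why equilibrium loading can inflate simulated CaMKII autophosphorylation about a hundredfold with limited calcium and a one-second readout.

Here, however, calcium is maintained at a saturating level. Binding cannot deplete it, and both lobes fill long before ATP arrives, so equilibrium and kinetic descriptions of loading agree.

I would use the Adair-Klotz equilibrium equation, which puts essentially all 5 µM calmodulin in the four-calcium form. I would let that form bind kinase, conserving both proteins, and integrate phosphorylation from the addition of ATP.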